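NMR relaxation dispersion can measure how tightly a peptide binds a protein. The usual fit gives free and bound protein the same signal decay rate. When the bound rate is really much higher, the fit lowers the bound fraction instead, and reports weak binding while matching the data well.

In general, a good fit can conceal a false constraint, because other estimates move to cover it.

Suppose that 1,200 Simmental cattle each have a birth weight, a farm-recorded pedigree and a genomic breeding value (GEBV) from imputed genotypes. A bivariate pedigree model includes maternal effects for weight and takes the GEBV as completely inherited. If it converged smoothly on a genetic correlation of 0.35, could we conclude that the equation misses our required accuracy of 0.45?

| Role | Binding | Cattle |
|---|---|---|
| Imposed | Equal decay rates | No GEBV residual |
| Overlooked | Faster bound decay | Variation not following the pedigree |
| Displaced | Affinity | Genetic correlation |

We could not. Theoretically, the correlation shrinks by the square root of GEBV heritability, so a heritability of 0.5 would turn 0.50 into about 0.35. Ignoring a positive residual covariance should instead raise it.

Despite being fully heritable in theory, such GEBV can have estimated heritabilities around 0.4, probably reflecting imputation and recording errors. The binding problem needs a separate titration, but here the existing records suffice. Refit with both residual variances free, along with their covariance, because animals have both observations. Then compare the new correlation, allowing for its standard error, with 0.45.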